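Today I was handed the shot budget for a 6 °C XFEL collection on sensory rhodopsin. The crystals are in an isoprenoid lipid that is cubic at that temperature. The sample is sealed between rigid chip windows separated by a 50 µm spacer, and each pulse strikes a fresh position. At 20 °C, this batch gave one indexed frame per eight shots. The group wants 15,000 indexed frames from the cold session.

Should I expect extra hits from cooling? That happens with a free stream, where stiffer cubic phase can extrude wider and form lumps instead of breaking away under the pulses. The longer path can about double hits and increase indexed frames, despite more overlaps.

Our sample sits in a chip, though, and the spacer sets its thickness at both temperatures. Nothing is flowing, so nothing can accumulate. I will use the warm yield as usual: 15,000 × 8 gives 120,000 shots, plus our normal margin, and I will watch the counts on the first chip.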